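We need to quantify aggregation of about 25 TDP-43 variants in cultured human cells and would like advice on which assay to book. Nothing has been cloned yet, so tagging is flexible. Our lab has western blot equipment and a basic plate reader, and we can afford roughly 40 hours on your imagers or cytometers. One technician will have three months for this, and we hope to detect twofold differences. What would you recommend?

I'd book a cytometer for pulse shape analysis (PulSA), which identifies cells with inclusions by their narrower, taller fluorescence pulse. It handles 25 variants comfortably and lets you compare them at matched expression, which matters because TDP-43 aggregation depends strongly on concentration.

Clone every variant with the same monomeric tag, such as mEGFP, in a doxycycline-inducible vector to limit toxicity. Transfect HEK293T cells in 24-well plates and try 24 and 48 hours of induction. Include wild type, tag alone and untransfected cells in every run, plus a positive control such as the 25 kDa C-terminal fragment. Record fluorescence height, width and area for at least 10,000 live, single, GFP-positive cells, then report the percentage with inclusions within fixed expression bins. Three or four independent transfections in duplicate should usually resolve twofold differences, provided the signal is clearly above background.

Allow a month for cloning and a pilot, a month for the screen, and a month for confirmation. Budget about 6 instrument hours for the pilot, 18 for the screen and 10 for imaging hits, leaving 6 spare. Having the variants synthesised can save weeks.

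Run the pilot on wild type and the positive control before cloning everything, and check the same cells under a microscope. PulSA can miss small puncta, and diffuse nuclear TDP-43 already gives a fairly narrow pulse. If the controls separate poorly, or you mainly expect nuclear foci, spend the hours on automated imaging of fixed 96-well plates with a nuclear stain. That takes more analysis but also measures mislocalisation.

Confirm your best five or six variants by western blot of RIPA-soluble and urea-soluble fractions, since visible foci are not always insoluble. Use untagged or FLAG-tagged versions to exclude a GFP effect. Your plate reader is useful for viability checks, but it won't distinguish aggregated from diffuse protein.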